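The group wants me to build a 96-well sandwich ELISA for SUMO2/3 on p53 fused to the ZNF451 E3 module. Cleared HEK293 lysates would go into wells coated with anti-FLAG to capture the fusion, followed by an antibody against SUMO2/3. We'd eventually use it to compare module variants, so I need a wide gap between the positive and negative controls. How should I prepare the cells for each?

The usual way to strengthen the positive control would be to add MG132, but 20 µM for 4 hours lowers the SUMO2/3 signal on this fusion captured from cleared HEK293 lysate. Total fusion doesn't change significantly, so an expression check wouldn't warn me. My wells would be capturing the same material that beads do. Since labs' results with proteasome inhibition conflict, I'll test it in our cells.

First, I'll divide one transfection between MG132 and vehicle. Second, I'll lyse half of each in standard buffer and half in hot SDS, in case some conjugates become insoluble and are lost on clearing. Third, I'll dilute the SDS to a level that permits capture. Fourth, I'll measure SUMO2/3 and captured fusion in parallel wells, using anti-p53 for the latter, and divide one by the other. I'll cross-check by immunoprecipitating and blotting for SUMO2/3 and FLAG, since a plate can't show which protein carries the SUMO.

My negative control needs four alanine substitutions in each of the module's two SUMO-interacting motifs. With either motif mutated alone, modified fusion remains in cells, which would narrow my gap. I'll verify the double mutant by immunoprecipitation, as faint modification can escape a lysate blot.

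Is leaving out MG132 sure to give me a stronger positive? No. It gives the stronger signal for this fusion under those conditions, but that isn't established for other doses or times, and if the proteasome is removing conjugates in our cells, the drug is the right choice.

So I'll keep MG132 if it raises the ratio, and move to hot SDS if the ratio falls only in standard buffer. If it falls in both or holds steady, I'll build the assay without MG132.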